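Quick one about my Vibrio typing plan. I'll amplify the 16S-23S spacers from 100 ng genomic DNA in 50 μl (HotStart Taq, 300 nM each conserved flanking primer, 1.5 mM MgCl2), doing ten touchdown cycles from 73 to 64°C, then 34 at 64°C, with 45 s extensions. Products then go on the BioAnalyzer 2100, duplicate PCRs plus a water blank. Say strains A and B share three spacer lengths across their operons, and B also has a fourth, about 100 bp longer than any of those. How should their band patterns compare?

On lengths alone, I'd expect three shared bands and one extra in B. But I need to ask whether the molecules reaching the chip are all properly paired duplexes like those in the ladder.

A 100 ng input is roughly twenty million Vibrio genomes, each with around ten operons. That should reach plateau by roughly cycle 20 to 25, leaving some twenty cycles in which products melt and reanneal with little new synthesis. The variants share their flanks and blocks of spacer sequence, so strands from different operons will pair, leaving loops where they differ. The BioAnalyzer DNA assay is nondenaturing, and these heteroduplexes generally run slowly, appearing as longer fragments. With this much overcycling, I'd expect substantial peaks.

Would that cancel between identically treated strains? I don't think so, because each strand's partners depend on what else is in its tube. Three variants allow three mixed pairings, while four allow six, each with two possible strand combinations. B's long spacer therefore creates new species and draws strands away from the shared ones. Sequence or copy number differences among spacers of equal length could alter even the shared pairings. Duplicates would reproduce all this, and the blank would stay clean.

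So I expect both strains to show more bands than they have spacer lengths, with B differing by several peaks and altered intensities, beyond its true band about 100 bp longer. The three real shared bands should still align, but band matching would exaggerate the strains' difference. I'd dilute the product about tenfold or more into fresh mix and run a few reconditioning cycles, or cut the original PCR to stop before plateau. Denaturing capillary electrophoresis with a labeled primer would also work. Peaks that disappear were artifacts, and the pattern should approach three bands versus four.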